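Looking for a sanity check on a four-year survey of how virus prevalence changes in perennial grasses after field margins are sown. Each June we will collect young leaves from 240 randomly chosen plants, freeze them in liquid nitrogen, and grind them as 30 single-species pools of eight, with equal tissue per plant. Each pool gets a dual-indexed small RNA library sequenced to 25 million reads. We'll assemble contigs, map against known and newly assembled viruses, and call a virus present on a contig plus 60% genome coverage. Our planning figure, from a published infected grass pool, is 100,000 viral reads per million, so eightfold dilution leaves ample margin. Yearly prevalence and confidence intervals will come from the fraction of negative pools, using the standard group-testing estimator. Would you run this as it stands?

The estimator treats every negative pool as eight uninfected plants, so we need to detect one infected plant reliably. Your figure, diluted eightfold, gives about 310,000 viral reads per library. Assuming 22-nucleotide reads and a 10 kb genome, that is nearly 700-fold depth. If assembly and 60% coverage need roughly fivefold depth, allowing for uneven small RNA coverage, we need about 2,300 reads. That corresponds to about 730 reads per million in the infected plant, some 140 times below the planning figure.

That looks comfortable, but what does the figure measure? It comes from one pool and may be dominated by one abundant virus, whereas our threshold applies to each virus separately. Small RNA abundance can differ by orders of magnitude among viruses and hosts, and phloem-limited viruses such as the yellow dwarfs are plausible low contributors. Nothing here excludes a 140-fold shortfall. We would then risk detecting a virus only when several pool members carry it, which would understate prevalence and distort the trend without widening the intervals.

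We also need enough negative pools. At 10% prevalence we expect about 13 of 30, which works well. At 30% we expect fewer than two, and at 40% all 30 will be positive about 60% of the time, leaving only a lower bound. Perennials can accumulate infections, so those levels are plausible within four years, and estimating by species leaves us fewer pools still. Deeper sequencing would not help with this.

Index misassignment worries me less, since unique index pairs and the coverage requirement should reject most stray reads. Sampling young leaves each June also keeps the years comparable, and single-species pools avoid mixing hosts.

I would not run it quite as it stands. Neither failure is certain, but I am confident that grinding everything together risks an unrecoverable answer. We should keep the pooled sequencing and freeze a separate portion from every plant, so that we can test individuals by RT-PCR whenever negative pools become scarce. In year one, we should also test individuals for the main viruses found and the expected yellow dwarfs, including plants from negative pools, to measure sensitivity before relying on the estimator.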